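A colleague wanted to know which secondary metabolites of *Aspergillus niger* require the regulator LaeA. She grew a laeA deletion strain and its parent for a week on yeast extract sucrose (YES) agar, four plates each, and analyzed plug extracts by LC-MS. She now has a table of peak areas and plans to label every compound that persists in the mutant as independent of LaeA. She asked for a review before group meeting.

Choosing YES for its high yield is customary, but it can hide this mutant's phenotype. YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86, so her rule could mislabel all three. Czapek yeast autolysate (CYA) agar reveals the requirement and supports nearly as many compounds. She should regrow both strains on CYA for seven days at 25 °C in darkness, compare peak areas again, and report each medium separately. Peaks that persist in her present table show only that those compounds can be made without LaeA on YES.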